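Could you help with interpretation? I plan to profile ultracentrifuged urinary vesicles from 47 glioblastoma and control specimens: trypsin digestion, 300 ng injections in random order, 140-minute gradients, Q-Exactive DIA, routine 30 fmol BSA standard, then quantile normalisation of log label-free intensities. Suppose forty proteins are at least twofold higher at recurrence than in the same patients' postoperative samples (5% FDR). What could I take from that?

A vesicle protein first spends hours in bladder urine, then waits for processing, is pelleted and digested, and finally queues as peptides. Forty-seven 140-minute gradients take at least four and a half days, so a late peptide may meet an older column and a dirtier source. To create this result, however, drift would have to shift particular proteins twofold and consistently favour recurrence samples. Random order makes that alignment unlikely, normalisation removes overall sensitivity changes, and BSA would reveal major deterioration. Residual drift should mainly add noise and hide small differences.

The protein's earlier history matters more for interpretation. Most urinary vesicles come from kidney and urinary tract cells, which experience surgical stress, steroids and chemotherapy differently at the two visits. Pairing removes stable differences between patients but leaves these exposures, which could plausibly move some proteins twofold without any tumour contribution.

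The forty proteins can therefore be taken as real relative increases in the vesicle preparations at recurrence, with roughly two false discoveries expected. They are reasonable candidate markers, although tumour origin and predictive value remain unproven. The useful next step is targeted measurement in independent patients, including similarly treated patients without recurrence at matched times after surgery.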